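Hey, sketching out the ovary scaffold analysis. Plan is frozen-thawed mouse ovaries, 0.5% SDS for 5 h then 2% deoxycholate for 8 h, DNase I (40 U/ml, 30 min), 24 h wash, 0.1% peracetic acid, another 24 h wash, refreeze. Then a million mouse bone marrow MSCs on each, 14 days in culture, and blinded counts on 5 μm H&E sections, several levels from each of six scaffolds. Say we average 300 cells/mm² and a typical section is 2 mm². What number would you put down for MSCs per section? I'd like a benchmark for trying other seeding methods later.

The multiplication is easy, but calling the result MSCs assumes that the nuclei came from your seeding, and H&E can't distinguish donor mouse cells from added ones. Leftover nuclei wouldn't cancel in a later comparison either, since a constant background would shrink the fold difference between methods. To inflate your count by even 10–20%, though, you would need roughly 50–100 recognisable donor nuclei in every section. Mouse ovaries are only a couple of millimetres across, and 13 hours in two ionic detergents, followed by DNase and long washes, should clear nuclei effectively. Freezing and peracetic acid make living survivors less plausible still. Some residual DNA is possible, but it wouldn't look like hundreds of intact cells. An unseeded scaffold would document the baseline, and I'd expect it to be essentially empty.

The other issue is what might differ between this benchmark and a later method besides cell number. Counting nuclei in 5 μm sections counts profiles, because one nucleus can appear in adjacent slices, but that bias should largely cancel if thickness and nuclear size stay similar. Distribution and scaffold contraction cancel less reliably, as surface seeding tends to leave a rim of cells while injection leaves internal pockets. Your several levels per scaffold should handle much of this, provided you count whole sections or sample the rim and interior in proportion. Recording section area will show whether a higher density merely reflects shrinkage.

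I'd put down about 600 MSCs per section, from 300 cells/mm² × 2 mm², specified as nucleated cell profiles in a 5 μm section at day 14 after seeding a million cells. That's a reasonable benchmark. Keep the 300 cells/mm² alongside it, and use the same scaffold preparation and counting rules for the later methods. It reflects attachment, survival and growth together, so it isn't a percentage seeding efficiency.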